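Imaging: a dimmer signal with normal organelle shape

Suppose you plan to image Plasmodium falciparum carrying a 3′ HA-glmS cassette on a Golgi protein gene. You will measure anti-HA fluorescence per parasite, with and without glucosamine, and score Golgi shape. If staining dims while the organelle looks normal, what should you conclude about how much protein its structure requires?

Each treated parasite's brightness reflects both the tagged line's starting level and the fraction that glucosamine leaves. Anti-HA images reveal only that fraction, as the parent has no epitope to stain. Yet the starting level can move: the cassette more than doubles pfut protein in 3D7 trophozoites. After such a rise, marked dimming can leave a nearly normal amount. The size and direction of shifts elsewhere are not established.

**Check:** Grow parent and tagged clones with and without 5 mM glucosamine. Fix matched stages at around 120 hours, stain with a validated antibody against the native protein, and image at identical, unsaturated settings. Subtract background. Report untreated tagged/untreated parent, treated tagged/untreated tagged, and above all their product, the amount left relative to the parent. Track growth for three cycles and score shape in all four conditions, making sure treatment leaves the parent alone.

**Action:** If untreated lines match and the parent is unaffected, keep the within-line comparison. Otherwise, judge everything against the parent. Where treated staining remains near parental brightness, try stronger depletion or conditional deletion.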